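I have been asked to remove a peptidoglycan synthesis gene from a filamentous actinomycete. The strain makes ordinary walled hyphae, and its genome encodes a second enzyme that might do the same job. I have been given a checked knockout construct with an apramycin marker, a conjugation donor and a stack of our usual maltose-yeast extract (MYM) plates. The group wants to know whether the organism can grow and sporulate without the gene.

My instinct is to use those plates and avoid sucrose, which induces wall-deficient cells. But empty plates would not prove that the gene is essential. Even with a backup enzyme, a wall mutant can be unrecoverable on a medium that later supports it perfectly well. That is how murG deletions behave in Kitasatospora viridifaciens. I need to choose my recovery medium separately, and it will be high-sucrose L-phase medium (LPMA).

First I will autoclave 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Afterwards I will add magnesium chloride to 25 mM and horse serum to 5%.

I will mate on LPMA at 30°C and overlay after about 20 hours with apramycin at 50 µg/mL, plus nalidixic acid against the donor. If mating is poor, I can mate on standard agar and transfer the cells for selection. Colonies may take a week, and I will keep the plates for two. These timings are only starting points. Parallel MYM selections and a dispensable gene deletion will help me separate medium effects from failed delivery.

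I must not leave LPMA early. The gene disappears at the second crossover, so restreaking and screening for marker-resistant, backbone-sensitive colonies stay on it. Since these cells carry multiple chromosomes, I also need sensitive PCR to exclude surviving intact copies.

Confirmed mutants go promptly to MYM, before prolonged osmotic stress selects variants that proliferate without walls. I will check for hyphae and compare independent mutants with the parent after about seven days. Then I will test low doses of penicillin and ampicillin, with tetracycline as a control, because normal appearance can hide wall weakness.

The evidence covers one gene in one species, and the mechanism is unknown, with suppressors not excluded. If my second enzyme cannot substitute, I should not expect walled growth.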